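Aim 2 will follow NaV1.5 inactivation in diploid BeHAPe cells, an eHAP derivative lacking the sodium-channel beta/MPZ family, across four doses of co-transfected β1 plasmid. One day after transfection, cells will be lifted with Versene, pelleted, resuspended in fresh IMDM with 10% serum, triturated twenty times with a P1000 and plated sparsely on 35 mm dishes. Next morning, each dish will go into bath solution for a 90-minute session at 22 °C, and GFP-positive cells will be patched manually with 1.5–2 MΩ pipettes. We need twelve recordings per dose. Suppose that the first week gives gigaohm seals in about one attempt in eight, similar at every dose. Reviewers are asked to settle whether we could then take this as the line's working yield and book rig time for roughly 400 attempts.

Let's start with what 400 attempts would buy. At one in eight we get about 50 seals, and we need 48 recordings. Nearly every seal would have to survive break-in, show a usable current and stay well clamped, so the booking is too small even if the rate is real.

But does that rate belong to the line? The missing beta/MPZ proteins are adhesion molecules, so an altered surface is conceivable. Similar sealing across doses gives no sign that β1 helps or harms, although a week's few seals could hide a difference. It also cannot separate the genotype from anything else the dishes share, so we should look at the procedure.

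A seal needs a smooth patch of membrane, and so far we have chosen cells only for being green. We should ask what their surfaces look like when the pipette arrives. If they are smooth, we would turn to the glass and solutions. If they are already blistered, more attempts would just buy more encounters with damaged cells. A few minutes at high magnification, on entering the bath and again later, would tell us which situation we face.

Reasoning cannot predict what we will see, because many lines tolerate this routine. Limited experimental evidence on BeHAPe cells indicates that they bleb readily, that fresh medium and pipetting shear both provoke it, and that good morphology lasts only about half an hour in bath. The remedies are partial, but they give us good reason to doubt that one in eight is the limit.

We should hold the booking and change the preparation. We will filter medium from cells left confluent for a week and use it for resuspension and plating. A 10 µm mesh and minimal pipetting will replace the twenty passes, and we will plate enough dishes to take a new one every 30 minutes. After a pilot week selecting smooth cells, we can book from the rate of completed recordings.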